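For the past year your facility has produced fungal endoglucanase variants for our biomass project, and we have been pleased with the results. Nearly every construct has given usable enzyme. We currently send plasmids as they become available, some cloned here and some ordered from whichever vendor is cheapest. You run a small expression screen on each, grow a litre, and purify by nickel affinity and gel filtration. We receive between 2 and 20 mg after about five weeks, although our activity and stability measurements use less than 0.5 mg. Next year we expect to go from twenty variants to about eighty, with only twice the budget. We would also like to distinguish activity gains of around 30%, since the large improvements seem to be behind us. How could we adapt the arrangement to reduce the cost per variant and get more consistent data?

I would move to batches of about twenty variants, grown in 50 to 100 mL cultures and purified in parallel by nickel affinity and desalting. Your success rate justifies dropping the expression screen. At current yields, 100 mL should give 0.2 to 2 mg, probably more without gel filtration, so only poor expressers would need a larger repeat, under the same conditions.

Order sequence-verified constructs from one vendor, with the same vector, tag and codon background, changing only the mutated codons. A bulk order should lower the price. Fix one host, induction protocol and temperature too, chosen by the parent's specific activity rather than yield. If an enzyme folds with difficulty, codon usage and expression temperature can shift its apparent activity even after purification. Yours may be less sensitive, but remake key earlier hits this way before building on them.

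Spend some of the savings on replication, because differences between preparations can easily mimic a 30% gain. I would grow two independent cultures per variant and three of the parent in every batch. Measure concentrations consistently, assay in triplicate within the linear range using one substrate lot, and report activity relative to that batch's parent. Then confirm the best five to ten with three fresh preparations, including gel filtration.

Before switching, pilot the parent and three known variants to check purity, cost and scatter. Aim for variation between preparations of 10% or less. If nickel alone leaves purity too uneven, a Twin-Strep tag usually gives cleaner material, although the resin costs more.

If the budget is still tight, screen crude samples first and purify only the promising ones, accepting that you may miss good but poorly expressed variants.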